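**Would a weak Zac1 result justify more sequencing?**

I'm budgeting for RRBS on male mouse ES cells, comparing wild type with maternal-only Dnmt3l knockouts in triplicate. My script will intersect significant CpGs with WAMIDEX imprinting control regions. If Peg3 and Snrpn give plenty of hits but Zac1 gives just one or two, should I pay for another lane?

Look at what the intersection throws away first. In RRBS of these cells, about half to nearly all hypomethylated CpGs at Zac1 and Grb10 fall between or just outside the WAMIDEX intervals. A low count therefore doesn't establish poor coverage or an intact imprint.

Open your unfiltered, genome-wide CpG results around Zac1. Wherever adjoining hits drop from about 50% in wild type to very low methylation in the knockout, merge or extend the intervals to include them. Report the changed coordinates and rescore Zac1 from the reads you already have.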